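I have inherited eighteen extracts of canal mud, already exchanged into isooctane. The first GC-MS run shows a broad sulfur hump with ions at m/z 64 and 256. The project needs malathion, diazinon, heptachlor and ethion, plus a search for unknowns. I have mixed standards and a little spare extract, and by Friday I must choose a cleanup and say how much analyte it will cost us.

My first thought is to avoid copper, since Method 3660B names these very pesticides. But that caution is about fine powder. With coarse granules I should lose only a tenth to a fifth, even overnight in the cold, and ranking the four by reactivity would exaggerate their differences. Lower surface area is the likely reason. Tetrabutylammonium sulfite sounds safer, yet it can lose about half of some compounds, which matters for my unknowns.

I will order high-purity 10–40 mesh granules and activate them with concentrated HCl. Rinsing and temperature may also matter, so I will keep all nine rinses: three of ultrapure water, three of methanol, then three of dichloromethane. Each extract gets half a teaspoon at a time until discoloration stops, a night in the refrigerator, and more copper if it darkens again.

Support for this is narrow and does not cover mud. I will therefore spike spare extract in triplicate, add internal standard after cleanup, subtract native amounts, and divide treated by untreated normalized responses. I will also run a treated blank and confirm that the hump is gone.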